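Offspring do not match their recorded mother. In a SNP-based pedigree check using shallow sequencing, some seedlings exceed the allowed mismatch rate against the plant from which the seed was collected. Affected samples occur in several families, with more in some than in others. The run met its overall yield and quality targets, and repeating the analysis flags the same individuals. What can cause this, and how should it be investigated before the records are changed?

The likeliest cause is genotyping error from shallow sequencing. With few reads, heterozygotes get called as homozygotes, creating false conflicts with the mother. Good overall run metrics can hide weak samples, and reanalysing the same reads repeats the error. Next come sample swaps, contamination, and real mix-ups during seed collection or sowing.

First check that the test counts only opposing homozygotes, since a seedling can legitimately carry paternal alleles its mother lacks. Then plot mismatch against depth for seedlings and mothers, because one poor maternal sample can affect a whole family. If mismatch rises as depth falls, remove repetitive or poorly mapped sites and use genotype likelihoods, for example in ngsRelate, calibrating the cutoff on trusted pairs downsampled to similar depth.

Compare the remaining failures with every candidate mother and with each other, and map them by plate, collection bag and tray. A clean match to another mother suggests a swap or stray seed. Excess heterozygosity with alleles from a neighbouring well suggests contamination. A sibling group matching nobody suggests an unsampled or mislabelled mother. If nearly a whole family fails, also check that new shallow libraries of the mother's own DNA pass the cutoff, since background error can differ between genotypes.

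Finally, take fresh tissue from unresolved seedlings and their mothers, plus a few passing controls, and use 20 to 30X sequencing or microsatellites. Change a record only when that independent sample confirms the exclusion, keeping the original entry and listing the mother as unknown if none fits.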